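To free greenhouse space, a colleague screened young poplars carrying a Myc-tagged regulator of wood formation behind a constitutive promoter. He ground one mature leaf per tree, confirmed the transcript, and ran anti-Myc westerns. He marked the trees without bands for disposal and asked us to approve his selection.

**Review:** Keep those trees for now. Leaves may destroy a transcription factor that persists where its own gene is normally busiest, here probably developing xylem. Whether this regulator behaves that way needs testing. Scrape xylem from spare clonal plants, blot it against leaves and untransformed controls, and rescreen equally developed trees in whichever tissue works. Follow up remaining blanks by exposing their live leaf protoplasts to 50 µM MG132 or DMSO for zero, two and four hours. A band seen only with MG132 implicates proteasomal breakdown.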